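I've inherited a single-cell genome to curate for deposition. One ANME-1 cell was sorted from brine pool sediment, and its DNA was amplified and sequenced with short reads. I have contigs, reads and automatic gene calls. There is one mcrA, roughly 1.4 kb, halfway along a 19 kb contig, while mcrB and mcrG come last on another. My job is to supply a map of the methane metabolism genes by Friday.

I could draw mcrA as relocated, but sorting one cell doesn't stop repeats from breaking a short-read assembly. This gene is about 300 bp short and far from either edge. It may be the additional truncated copy seen in some ANME-1 MAGs, with the operon copy surviving only as an uncalled scrap.

So my main job is to read past mcrG. I'll search that raw tail against full-length ANME-1 McrA in six frames, falling back on nucleotide alignment if it is very short. I'll also check both sides of the lone gene for XerC/XerD-type integrases.

Any scrap goes into a reference alignment with the short gene. Matching positions in different surroundings would indicate two loci. Amplification makes depth unreliable and creates chimeras, so I'll examine junction reads and the graph, then request PCR on unamplified sediment DNA. The MAG evidence is thin enough to warrant that anyway.

If both signs appear, I'll draw a probable mcrBGA ending at an assembly break, plus a separate truncated mcrA. An unsearchable tail leaves the count open.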